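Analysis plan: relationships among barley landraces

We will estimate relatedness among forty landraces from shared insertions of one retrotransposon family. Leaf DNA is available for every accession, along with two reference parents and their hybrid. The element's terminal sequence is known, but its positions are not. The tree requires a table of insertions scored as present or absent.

Profiles will be generated with an outward-facing element primer (0.2 µM) and a walker (0.4 µM) sharing a 5' tail. Four walkers, each with ten degenerate bases and a different 3' six-base palindrome, will be screened separately on 35 ng DNA using Taq. Twenty cycles at 72°C will precede exactly two annealing at 60°C. A 25-fold dilution will then receive 26 two-step cycles at 72°C with 0.4 µM tail primer.

Discrete bands will be scored as insertion junctions. Barley's abundance of walker sites overstates the risk of false characters, probably because background depends on the square of a small priming probability, while junctions depend on it only once. Extra 60°C cycles erode this advantage, so weak samples will not receive more.

Single-primer controls will pass through both rounds. Walker-only bands will prompt a reduction to one permissive cycle. Because support comes from one maize element family, we will sequence cloned bands and check that the hybrid shows its parents' bands. Absences will remain provisional, since recovery may be incomplete.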